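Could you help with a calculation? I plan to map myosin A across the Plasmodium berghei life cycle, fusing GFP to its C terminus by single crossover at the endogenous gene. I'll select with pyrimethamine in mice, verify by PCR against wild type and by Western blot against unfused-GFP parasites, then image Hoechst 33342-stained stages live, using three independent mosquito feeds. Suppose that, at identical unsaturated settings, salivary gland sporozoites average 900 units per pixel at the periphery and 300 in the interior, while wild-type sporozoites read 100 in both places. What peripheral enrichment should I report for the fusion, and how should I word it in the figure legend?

Your wild-type reading measures autofluorescence plus detector offset, so it comes off both regions. That leaves 800 units at the periphery and 200 inside, with no saturation to compress the ratio.

One concern is that GFP adds about 27 kDa near the light-chain binding region of the parasite's only myosin A. However, these parasites must invade red cells, cross the mosquito midgut and enter salivary glands before you measure them, all of which depend on this motor. A severe defect would leave you few gland sporozoites to image. A modest slowing remains possible, but is unlikely to create a peripheral pattern.

The scale of the measurement matters more for wording. A sporozoite is roughly 1 µm wide, optical resolution is roughly 0.25 µm, and the motor occupies a layer only tens of nanometres thick. You can distinguish rim from interior, but blur lowers the contrast, so your ratio describes fluorescence and probably understates the local concentration difference. Gliding at roughly 1 to 2 µm per second adds only 0.1 to 0.2 µm of movement in a 100 ms exposure, mostly along the cell's length, so short exposures should preserve the rim.

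Report fourfold enrichment, from (900 − 100)/(300 − 100). The legend could read: "In live salivary gland sporozoites, mean MyoA-GFP fluorescence per pixel at the periphery was 4.0 times that in the interior, after subtraction of the corresponding wild-type background acquired at identical, non-saturating settings (n = [number] sporozoites from three independent feeds)."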